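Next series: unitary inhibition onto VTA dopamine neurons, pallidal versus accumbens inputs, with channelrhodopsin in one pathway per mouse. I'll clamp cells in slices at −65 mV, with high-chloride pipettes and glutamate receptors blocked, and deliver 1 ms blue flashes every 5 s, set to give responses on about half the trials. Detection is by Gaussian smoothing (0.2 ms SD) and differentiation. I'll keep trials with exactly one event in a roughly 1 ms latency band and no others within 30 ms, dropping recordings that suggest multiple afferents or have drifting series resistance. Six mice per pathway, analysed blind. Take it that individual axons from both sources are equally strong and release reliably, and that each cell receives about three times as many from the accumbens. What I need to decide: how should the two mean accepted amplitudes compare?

Let's start with what the electrode sees. With high chloride inside and glutamate receptors blocked, we record inward current from whichever inhibitory synapses open. The derivative detects rising edges, so two axons firing within a few tenths of a millisecond can look like one large event. Our single-event rule won't catch every such pair, which makes us ask whether the denser accumbens input will look stronger.

It would if we used the same light for both, but we adjust each recording to about half failures. With reliable release, those failures reflect axons not firing, so more available axons simply means turning the light down further. If thresholds are well separated, we recruit only the most excitable axon in either pathway. If instead many axons fire independently with equal low probability, half failures implies about 0.7 axons per flash, or 1.4 per success, almost regardless of their number. For illustration, three available axons give about 1.24 per success and nine give about 1.33. That is a difference of under ten percent, before we reject resolvable doubles and suspicious recordings. A large bias would need tightly shared thresholds and latencies specifically among accumbens axons, and numbers alone don't give us that.

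What would we see if the flash recruited nothing? Spontaneous IPSCs from any source would still occasionally land in our window. At a rough rate of 5 to 10 per second, a 1 ms band catches one on about 0.5 to 1% of trials. Against responses on half the trials, they would barely shift either mean, and a matching window before the flash lets us check that.

So we expect the two mean accepted amplitudes to be about equal, each close to the single-axon amplitude. Unresolved coincidences may raise both somewhat, with at most a small accumbens excess. The threefold difference in convergence should appear with maximal stimulation instead.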